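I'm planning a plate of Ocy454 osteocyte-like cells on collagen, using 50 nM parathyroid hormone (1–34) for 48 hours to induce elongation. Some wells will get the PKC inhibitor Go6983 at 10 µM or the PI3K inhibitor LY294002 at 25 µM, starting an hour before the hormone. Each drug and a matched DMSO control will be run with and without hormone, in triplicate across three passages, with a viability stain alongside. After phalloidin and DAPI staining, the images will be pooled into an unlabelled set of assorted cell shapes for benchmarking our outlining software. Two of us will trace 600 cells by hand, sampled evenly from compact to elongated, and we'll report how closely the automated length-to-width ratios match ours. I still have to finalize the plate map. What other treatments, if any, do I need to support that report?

Your report will compare two measurements of the same cell, one made by the software and one by hand. The treatments only supply a range of shapes, so another would be needed only if its absence could undermine that comparison.

At these concentrations, both Go6983 and LY294002 may act beyond their intended targets. That would matter if you were claiming that PKC or PI3K mediates elongation, and you would then want independent ways of blocking each pathway. But the images are pooled without labels, and a cell's length-to-width ratio can be traced whatever caused it. For the same reason, you don't need a cAMP agonist or a hormone dose series.

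Toxicity could be more relevant, because two days with these inhibitors might leave some cells rounded or fragmented, and you wouldn't want debris standing in for compact cells. Your viability stain should show whether that is happening, and the DMSO wells provide cells exposed to neither drug. The hormone might also produce less elongation than you hope, but you are sampling evenly across shapes, so you need only enough elongated cells to fill that end of the range. Triplicate wells over three passages should offer far more candidates than the 600 you will trace.

The remaining difficulty is that thin processes and touching cells can make an outline ambiguous. That is part of what the benchmark tests, and having two people trace gives you a human comparison for the software. No extra drug would make those outlines more trustworthy.

I'm confident that you need no other treatments to report how well the automated ratios match yours in these images. Go ahead and finalize the plate map as it stands.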